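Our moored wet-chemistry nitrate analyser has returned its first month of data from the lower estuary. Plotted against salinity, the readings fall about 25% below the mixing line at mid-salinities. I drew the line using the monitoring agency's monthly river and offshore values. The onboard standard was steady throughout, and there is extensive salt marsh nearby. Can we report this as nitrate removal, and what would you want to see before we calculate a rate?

Not yet. You can report an apparent nitrate deficit, but monthly end members are too coarse to establish removal. River nitrate can change within days, and variation over the estuary's flushing time bends the plot even when mixing is conservative. A low-nitrate tributary or drain could do the same.

I'd first rule out a salt effect and any copper at the intake, neither of which a steady onboard standard will reveal. Leached copper can lower readings this much, probably by destroying the dye's precursor. Run spiked samples across your salinity range, and compare the analyser with simultaneous bottles collected clear of the intake, ideally through the agency's laboratory. If the filter or guard contains copper, compare it with an all-plastic intake in fresh site water across the tide, since clean standards can miss the bias.

Next, get daily or better river nitrate and discharge, and model conservative mixing with that changing input. Add spring and neap transects covering both end members and any side inputs. If the deficit exceeds the combined uncertainty, removal is defensible. Meanwhile, compare ebb and flood at equal salinity in your existing record. Lower ebb nitrate after marsh-flooding tides would support a marsh sink.

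For a rate, you need flushing time, volume and area. Near steady state, extrapolate the high-salinity tangent to zero salinity, subtract that intercept from river nitrate, and multiply by discharge. Otherwise, use a time-varying box model. Call the result net nitrate loss, since attributing it to denitrification needs isotope or dinitrogen measurements.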